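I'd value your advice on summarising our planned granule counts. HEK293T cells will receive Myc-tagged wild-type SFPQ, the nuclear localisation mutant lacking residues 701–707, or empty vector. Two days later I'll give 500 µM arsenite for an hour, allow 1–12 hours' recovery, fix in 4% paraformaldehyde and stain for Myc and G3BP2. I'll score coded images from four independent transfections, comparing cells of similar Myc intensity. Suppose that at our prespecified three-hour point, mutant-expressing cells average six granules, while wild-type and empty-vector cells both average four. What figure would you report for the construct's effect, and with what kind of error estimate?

Let's start with timing. Arsenite granules typically dissolve over roughly one to four hours of recovery, while fixation takes minutes. With four to six remaining, we have neither run out of granules nor crowded them beyond counting.

Could the mutant pull endogenous SFPQ out of the nucleus? SFPQ dimerises, transfection might give roughly several times the endogenous amount, and 48 hours allows about two divisions for mixed dimers to accumulate. Some depletion is therefore plausible. Even substantial depletion would still be an effect of the construct, so it changes our figure not at all, although we couldn't attribute the effect specifically to cytoplasmic SFPQ. Overexpression alone is an unlikely explanation, since Myc-matched wild type equals empty vector.

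For the error, we calculate the mutant minus wild-type mean within each transfection, giving four differences. Their standard error is half their standard deviation, and with three degrees of freedom we multiply it by 3.18. An illustrative standard deviation of 0.5 would give ±0.8 granules.

We should report two extra granules per cell at three hours, six versus four or a 50% increase over wild type, with a 95% confidence interval from those four paired differences. We show empty vector alongside as the baseline.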